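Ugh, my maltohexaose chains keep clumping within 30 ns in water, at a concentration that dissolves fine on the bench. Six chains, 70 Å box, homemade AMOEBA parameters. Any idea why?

My best bet is that your parameters favor sugar-sugar contacts over sugar-water contacts. A small error per glucose adds up over six residues.

First, check that the clumps persist. You're at about 29 mM, where chains this long will often touch. Plot the largest cluster size over time, accounting for periodic boundaries. Pairs that form and separate are normal, but a cluster that only grows in independent runs is suspicious. In that case, I'd consider these causes, likeliest first:

- The multipoles may come from a conformer with internal hydrogen bonds, leaving the hydroxyls poorly described in water. Refit a capped maltose or maltotriose over several conformers with exposed hydroxyls, using MP2/aug-cc-pVTZ potentials if affordable.
- Your workflow may have scaled the hydroxyl oxygen quadrupoles to 0.6 or 0.7, a small-alcohol correction that leaves glucose chains too weakly hydrated. Compare with the unscaled values, and try restoring them before refitting. This also strengthens sugar-sugar hydrogen bonds and may not cure the clumping, so recheck the cluster sizes.
- The van der Waals balance may be off. Compare your hydroxyl and ether values, including hydrogen reduction factors, with the established AMOEBA ones. Then test sugar-water and sugar-sugar dimers, both stacked and hydrogen bonded, against quantum energies and refit whichever is wrong.
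- The transfer from fragment to chain may have introduced errors. Use Tinker's analyze to confirm that each chain is neutral and has the intended local frames and polarization groups at the linkages. This takes minutes, so do it before any refitting.
- The glycosidic torsions may favor a shape that packs too easily. Compare one chain's linkage angles and ring puckers with published maltose data, and refit if needed.

The quickest way to separate these is to run glucose at 1 to 2 M for 20 to 30 ns in a small box with matching parameters. If it also clumps, suspect the first three causes. If it stays dispersed, start with the linkages. Judge by clustering, since AMOEBA glucose tends to diffuse too slowly at these concentrations, especially with full quadrupoles. Validate any fix against measured osmotic coefficients if you can, since density can look right despite excess stickiness.

If you need results soon, CHARMM36 carbohydrate parameters are a reasonable fallback, whereas unmodified GLYCAM06 with TIP3P is known to overaggregate.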